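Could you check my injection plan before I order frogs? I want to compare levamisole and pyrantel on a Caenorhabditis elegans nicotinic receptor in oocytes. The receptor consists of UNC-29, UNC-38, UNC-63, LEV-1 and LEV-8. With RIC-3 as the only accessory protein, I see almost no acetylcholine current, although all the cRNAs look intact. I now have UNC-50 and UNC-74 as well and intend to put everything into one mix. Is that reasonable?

Yes, inject all eight cRNAs together.

Combining accessory proteins causes trouble when you are searching for the unknown requirements of a poorly expressed receptor, such as a silent homomer. An improvised collection of helpers can then suppress the current that one member would have supported, which is why such candidates are added to RIC-3 individually.

Your five subunits, however, form the heteromeric levamisole receptor, for which RIC-3, UNC-50 and UNC-74 are the established set. Robust expression depends on all three. Your weak response is what one expects with two of them missing, and trying those two separately would spend oocytes on mixes already known to be incomplete.

Prepare the five subunit cRNAs and three accessory cRNAs at the amounts in a standard protocol for this receptor. Allow about three days for expression, then check the response to 100 µM acetylcholine, with uninjected oocytes as a negative control. Once responses are stable, run your levamisole and pyrantel series, normalizing each to acetylcholine in the same cell. Keep the injection mix constant throughout the comparison.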